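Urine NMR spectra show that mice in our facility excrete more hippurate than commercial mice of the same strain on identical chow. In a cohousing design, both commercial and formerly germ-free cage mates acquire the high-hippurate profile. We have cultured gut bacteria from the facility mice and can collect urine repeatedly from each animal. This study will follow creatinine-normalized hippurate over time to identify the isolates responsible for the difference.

A quick screen in commercial or germ-free mice could declare a true contributor inactive. Cohousing passes on many organisms together, so its success does not establish that either recipient has the partners a single isolate needs. We will instead restore isolates to facility mice whose high excretion has been abolished with an antibiotic, since partners may remain or recover in them.

First, we will pilot drugs, beginning with two weeks of vancomycin at 0.25 g/L in drinking water. NMR must show loss of the trait, and sequencing must show depleted candidates within a partly preserved community.

Second, we will follow pilot animals after withdrawal for the full sampling period. If hippurate rebounds with every drug, we will switch to pools and leave-one-out mixtures in commercial mice, leaving single-isolate negatives unresolved.

Third, we will end treatment and administer one isolate per group on eight successive days. Each day, 10 mL of a 48-hour anaerobic culture will be pelleted and taken up in 1 mL of saline, and each mouse will receive 200 µL by gavage. Groups will be housed separately in replicate cages.

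Fourth, facility mice will provide every control. Untreated animals and antibiotic-only animals will both receive saline. Additional treated groups will receive an unrelated commensal to assess specificity, or the pooled collection to assess whether it can restore excretion.

Fifth, at a prespecified time, we will compare each isolate with antibiotic-only controls and calculate restoration as (isolate − antibiotic-only) / (untreated − antibiotic-only), using same-day means. Fecal sequencing will show whether the community also moves toward its untreated state.

Finally, hits will be tested in commercial and germ-free mice, where failure will suggest reliance on context and leave the hit standing. Evidence for this approach comes from a different trait and leaves engraftment as an alternative explanation, so we will repeat hits and track colonization.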